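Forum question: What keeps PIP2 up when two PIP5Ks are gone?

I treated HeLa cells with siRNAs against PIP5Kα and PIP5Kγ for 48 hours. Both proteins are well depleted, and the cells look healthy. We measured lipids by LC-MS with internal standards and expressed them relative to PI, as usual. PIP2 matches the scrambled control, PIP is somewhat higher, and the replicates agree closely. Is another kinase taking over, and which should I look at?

Best answer: Check whether PI itself fell. Divide each PI signal by its internal standard alone, and compare identically seeded knockdown and control wells within each experiment. Use cell counts or protein to help separate fewer cells from less PI per cell.

Combined PIP5Kα/γ knockdown can lower PI in viable cells. The evidence is thin, and the size, cause and generality of the effect are unknown, so you need your own check. It matters because:

Fold change in PIP2/PI = fold change in PIP2 per cell / fold change in PI per cell.

If PI and PIP2 each fell by 20% while PIP stayed put, you would see flat PIP2 and 25% more PIP. Replicates would all share that bias, and internal standards correct only for recovery.

Then proceed as follows.

1. Put a confidence interval on the PI change. Keep the more precise PI ratios only if it excludes any shift that would alter your conclusion.

2. Otherwise, report each lipid against its internal standard and an independent measure of input.

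3. Estimate the coefficient of variation (CV) of those values in controls. Protein, loading controls and other phospholipids may all be too noisy. Detecting a fractional change d with 80% power takes about 16 × (CV/d)² replicates per group, or 25 for a CV of 0.25 and a 20% loss. If you cannot resolve the change, report it as undetermined.

4. Switch to a pan-PIP5K inhibitor dose series for about 30 minutes, and recheck PI, particularly near the solubility limit. Titrate in cells, which may need micromolar doses, a thousand times or more what purified enzyme needs. Confirm with a second compound, remembering that related compounds can share off-target effects.

5. Pursue compensation once you have shown that PIP2 abundance is maintained. At that point, blot for PIP5Kβ and residual α and γ.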